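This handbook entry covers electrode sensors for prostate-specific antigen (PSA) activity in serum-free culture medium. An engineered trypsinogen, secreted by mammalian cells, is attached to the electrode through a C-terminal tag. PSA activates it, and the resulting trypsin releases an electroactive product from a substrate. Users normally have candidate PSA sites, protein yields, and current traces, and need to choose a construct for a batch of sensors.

1. Assemble signal peptide, whole acidic trypsinogen propeptide, PSA site, mature trypsin, and tag. Simply replacing the propeptide can reduce expression and cost roughly three quarters of the activity.
2. Place the cut exactly at the mature N-terminus, so activation removes everything upstream.
3. Retest weak sites with and without the propeptide, recording yield and activity per milligram separately. Equal electrode loading does not guarantee equal activatable enzyme, and evidence for the benefit is limited.
4. Exclude samples containing enterokinase, because it also activates this construct.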